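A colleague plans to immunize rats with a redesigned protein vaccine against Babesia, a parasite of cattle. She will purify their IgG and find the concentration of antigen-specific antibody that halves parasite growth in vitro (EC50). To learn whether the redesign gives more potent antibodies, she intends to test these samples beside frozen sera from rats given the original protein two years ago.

Each EC50 comes from an animal that received a particular vaccine as part of a particular cohort. In her plan, vaccine and cohort change together, so their effects can't be separated. Rabbit cohorts given an identical viral-vectored malaria vaccine can differ two- to threefold in potency per microgram of specific IgG, even after the older sera are re-analyzed. The evidence is sparse and the cause unknown. Whether rats given proteins behave similarly is an open question, so she needs the same precaution.

She should randomize one batch of rats among the redesign, the original vaccine on its original regimen, and negative controls. All should be bled equally long after the final dose and assayed together, with groups balanced across plates. She should then report the EC50 ratio with its confidence interval, alongside specific IgG levels.

Testing the frozen sera separately against the fresh original-vaccine group lets her look for a shift in rats, although small groups could miss one. I would approve the plan once that fresh group is added.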